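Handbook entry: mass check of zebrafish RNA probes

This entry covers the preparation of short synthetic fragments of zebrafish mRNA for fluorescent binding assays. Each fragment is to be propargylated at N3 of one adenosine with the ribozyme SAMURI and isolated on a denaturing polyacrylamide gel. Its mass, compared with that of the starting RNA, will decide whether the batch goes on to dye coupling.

Expect +28 Da after the gel, and click-test before rejecting a batch.

1. Measure crude and unmodified RNA straight after the one-hour reaction, because fresh product still shows +38 Da.
2. Remeasure after purification. Short, related RNAs drop to +28 Da yet remain clickable, so demanding +38 Da could waste good probes. Ring opening and formyl loss are the likely cause.
3. Click an aliquot with biotin azide and run it beside unclicked product, since the modification alone shifts the band.
4. If clicking shifts it further, release the batch for dye coupling.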